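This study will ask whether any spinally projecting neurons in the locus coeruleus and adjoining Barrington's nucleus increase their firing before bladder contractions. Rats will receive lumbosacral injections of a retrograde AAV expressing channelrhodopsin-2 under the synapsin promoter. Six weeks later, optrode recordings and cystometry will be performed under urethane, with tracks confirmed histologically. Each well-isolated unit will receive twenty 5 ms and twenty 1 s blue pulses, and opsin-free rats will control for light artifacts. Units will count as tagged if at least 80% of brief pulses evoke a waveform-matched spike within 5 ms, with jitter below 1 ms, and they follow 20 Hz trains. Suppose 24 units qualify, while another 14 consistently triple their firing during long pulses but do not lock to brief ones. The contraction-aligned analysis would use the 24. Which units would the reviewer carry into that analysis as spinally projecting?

A claim that any spinally projecting neurons fire before contractions can rest on a few securely identified cells. Missing some projection neurons weakens it little, whereas admitting a few false ones could create the entire result. That asymmetry sets the standard for both groups of units.

Could the 24 have passed without expressing the opsin? Photoelectric artifacts are addressed by waveform matching and the opsin-free rats. Synaptic excitation deserves more thought, because the virus can label other descending neurons with collaterals near the optrode. However, a driven cell must wait for a presynaptic spike, transmission and its own rise to threshold, which add delay, variability and failures. An unusually strong synapse might pass, but reliable spikes within 5 ms, submillisecond jitter and following at 20 Hz together make that an unlikely account of the group.

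The 14 are harder to interpret. Retrograde expression varies, and a weakly expressing neuron may need tens of milliseconds of light to reach threshold, so some could well project to the cord. Yet a full second also allows labeled neighbors to recruit unlabeled cells through synapses or, in the locus coeruleus, possibly through electrical coupling. Either route could triple firing on every trial. The opsin-free rats can expose heating, but they cannot separate these explanations, since both require opsin. Moreover, a local cell driven by bladder-related projection neurons is especially likely to fire before contractions, so including it could supply exactly the false positive that matters.

Excluding the 14 may favor strongly expressing or excitable cells. That would matter for an estimate of how common the response is, and it means a negative result could not establish absence. It would not undermine a positive answer to the question actually posed.

The analysis should go ahead with the 24 units, as proposed, leaving the projection status of the other 14 unassigned. Confidence in the tagged group is high, though short of certainty for each cell, and no additional experiment is needed.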